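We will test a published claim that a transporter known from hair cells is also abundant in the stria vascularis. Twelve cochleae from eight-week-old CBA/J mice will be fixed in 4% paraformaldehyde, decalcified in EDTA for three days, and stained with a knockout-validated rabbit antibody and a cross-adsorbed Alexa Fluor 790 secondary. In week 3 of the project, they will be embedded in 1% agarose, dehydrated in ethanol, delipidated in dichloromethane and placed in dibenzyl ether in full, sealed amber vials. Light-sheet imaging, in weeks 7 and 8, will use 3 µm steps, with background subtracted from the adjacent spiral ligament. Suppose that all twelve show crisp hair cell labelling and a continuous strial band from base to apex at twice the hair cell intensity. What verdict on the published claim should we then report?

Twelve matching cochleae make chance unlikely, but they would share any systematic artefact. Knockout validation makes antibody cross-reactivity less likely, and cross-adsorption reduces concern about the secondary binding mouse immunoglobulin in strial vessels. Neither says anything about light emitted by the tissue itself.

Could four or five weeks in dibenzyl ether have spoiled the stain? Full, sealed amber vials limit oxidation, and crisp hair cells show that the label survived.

The tissue has been soaking for as long as the dye, though, and I have no measurement of how its own emission changed. Subtracting the spiral ligament assumes that ligament and stria have the same background after a month in solvent. If they age differently, the difference gets counted as transporter.

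Nothing in the protocol tells me whether they do. The answer comes only from experiment, and the evidence so far is limited: beyond a week or two in dibenzyl ether, the stria almost always acquires its own fluorescence at 790 nm, and it brightens with time until it can exceed true staining. A continuous band at twice the hair cell intensity could thus appear with no strial transporter at all. Real labelling might also lie beneath it, so I cannot call the claim false.

My report would say that this experiment cannot judge the claim. With imaging fixed for weeks 7 and 8, I would repeat it by transferring the cochleae from ethanol directly into ethyl cinnamate, where signal and background stay stable for several weeks. That medium leaves more strial pigment, so I would first check that the stria can be imaged through it. Cochleae without primary antibody, stored for the same time, would show how much of any remaining band to believe.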